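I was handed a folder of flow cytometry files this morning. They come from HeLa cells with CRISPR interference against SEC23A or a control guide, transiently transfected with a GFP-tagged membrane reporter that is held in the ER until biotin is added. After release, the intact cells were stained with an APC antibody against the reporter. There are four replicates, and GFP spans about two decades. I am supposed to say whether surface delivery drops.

One overall median would mostly reflect modest expressers, where SEC23B probably covers the loss. I need the bright events, where capacity runs short, so I'll keep all live, on-scale, GFP-positive singlets. I'll fix shared low, medium and high GFP gates per replicate, with the control's top fifth as high and as my main comparison. Within each gate I'll take median background-corrected APC/GFP, divide knockdown by control, and test the log ratios across replicates. I'll report each gate separately, then move the boundaries, since that cutoff is only a starting guess.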